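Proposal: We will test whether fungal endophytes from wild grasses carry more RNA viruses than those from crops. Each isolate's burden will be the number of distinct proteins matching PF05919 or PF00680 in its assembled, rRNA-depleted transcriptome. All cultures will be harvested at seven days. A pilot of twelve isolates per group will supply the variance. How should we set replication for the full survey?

Review: Your power calculation assumes that everything a search model retrieves belongs in the category on its label. When a model was fitted to two kinds of thing, the count is a sum of both, and replication only estimates that sum more precisely.

These two profiles have drawn on reverse transcriptase (RT) relatives as well as viral RNA-dependent RNA polymerases (RdRps). Transcripts of mitochondrial introns and other retroelements can therefore inflate your burdens, even with strong scores. The pilot variance would partly describe those elements, and a difference in intron content could pass for a difference in infection.

Correct the counts before choosing a sample size. Examine a phylogeny of each profile's source alignment, separate the RdRp and RT groups if both occur, and build a new profile from each. Count a protein only if its RdRp bit score clearly exceeds its RT score, neither BLAST nor PalmScan marks it as an RT, and two further tests support it. Calculate replication from the variance of those filtered pilot counts.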